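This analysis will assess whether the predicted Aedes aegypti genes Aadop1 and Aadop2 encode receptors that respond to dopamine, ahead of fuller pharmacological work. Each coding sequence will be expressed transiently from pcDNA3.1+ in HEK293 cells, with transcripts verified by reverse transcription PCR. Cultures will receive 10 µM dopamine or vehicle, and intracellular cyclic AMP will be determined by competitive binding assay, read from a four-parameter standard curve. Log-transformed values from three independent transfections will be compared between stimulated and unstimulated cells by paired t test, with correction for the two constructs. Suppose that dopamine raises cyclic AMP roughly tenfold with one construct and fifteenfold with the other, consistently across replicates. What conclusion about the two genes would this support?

Your assay reports total cellular cyclic AMP, whichever receptor drives it, so the useful question is what dopamine would do if neither mosquito protein worked. The vehicle comparison cannot answer that directly, and RT-PCR shows only that the transcripts are present. HEK293 cells have their own Gs-coupled receptors, notably beta-2 adrenergic receptors, which dopamine can stimulate at high concentrations.

To change your conclusion, however, that background would have to supply most of a tenfold rise. Dopamine is a weak beta-2 agonist, and ordinary HEK293 cells have little dopamine receptor activity, which is why they are standard hosts for these receptors. At 10 µM, I would expect anything from no change to roughly a doubling. Even that would leave a fivefold or greater effect to explain. A consistent difference between the constructs also fits a contribution from the inserts, though it is weaker evidence than the size of the responses. An empty-vector transfection given dopamine is worth including to document the background in your stock, but I would not expect it to overturn the result.

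Direct interference with the binding assay is less plausible still. Dopamine does not resemble cyclic AMP, and little should carry through into the assay. Readings near the flat ends of the standard curve could distort the exact fold changes, but would not turn unchanged cyclic AMP into a large, consistent increase.

The result would support the conclusion that both Aadop1 and Aadop2 encode functional dopamine-responsive receptors that raise cyclic AMP in HEK293 cells, as expected of Gs-coupled, D1-like receptors. That is enough to justify the fuller pharmacology. I would not rank them on tenfold versus fifteenfold, since expression and basal activity may differ. Concentration-response curves and comparisons with octopamine, tyramine and serotonin will then establish potency and whether dopamine is the preferred ligand.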